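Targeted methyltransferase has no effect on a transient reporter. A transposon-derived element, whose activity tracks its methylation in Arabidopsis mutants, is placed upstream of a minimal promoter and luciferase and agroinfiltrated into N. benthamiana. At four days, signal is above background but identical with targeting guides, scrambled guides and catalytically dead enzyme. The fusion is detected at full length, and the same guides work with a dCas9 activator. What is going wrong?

With a transposon-derived element, I'd first suspect that the leaf has already methylated it, leaving your enzyme little to add. Some elements need methylation for activity, so it could even be driving your signal.

Target a demethylase, dCas9 fused to the human TET1 catalytic domain, with scrambled guides, dead TET1 and dCas9 alone as controls on the same leaf. Test guides separately, including a central one, since editing can be very local. Dimming only with active, targeted TET1 means methylation supports activity, while brightening means it represses.

Host methylation isn't a given, so bisulfite sequence the element from your three treatments and the TET1 patches, and test the minimal promoter alone alongside.

- If your three treatments are all methylated, the host got there first. To test added methylation, try knocking down RNA-directed methylation, or use an integrated reporter and dCas9-MQ1(Q147L) in budding yeast, which has no methylation of its own. Yeast lacks plant regulators, so a negative there is inconclusive.
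- If methylation is low or patchy, unintegrated T-DNA copies may be transcribed before they can be methylated. Dilute the reporter to OD600 0.02, deliver the effector a day earlier and sample at day six. If it is absent, test the enzyme on a proven target, since full length doesn't mean active.
- If the minimal promoter is equally bright and demethylation changes nothing, the element is inactive here. Restore its native flanks or supply its transcription factor.

If methylation changes strongly but expression holds, the response may need chromosomal context. Use an integrated reporter, or target the endogenous element in hypomethylated Arabidopsis.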